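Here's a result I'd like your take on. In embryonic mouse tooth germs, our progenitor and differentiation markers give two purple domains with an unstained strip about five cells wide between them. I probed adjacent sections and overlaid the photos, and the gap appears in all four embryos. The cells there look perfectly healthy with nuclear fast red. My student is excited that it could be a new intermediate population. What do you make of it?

It could be real, but so far you have cells in which neither marker is detectable. Purple staining can miss weak or scattered cells at a domain's edge, so the two might actually meet or overlap, and overlaying adjacent sections can add an error of a few cells. Four embryos make random misalignment unlikely, but would share any detection limit.

I'd put both probes on one section using HCR, RNAscope or tyramide-amplified fluorescence and score individual cells by confocal, with a housekeeping probe to confirm the strip contains detectable RNA. More cheaply, mix your existing probes and develop longer in purple to see whether the gap closes, though a blank strip would still be inconclusive.

If it persists with fluorescence, add EdU or Ki67 and check the anatomy, including Shh or p21 if it's near an enamel knot. To claim a new population, your student needs a positive marker, perhaps from published single-cell data, and eventually lineage tracing to show it's intermediate.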